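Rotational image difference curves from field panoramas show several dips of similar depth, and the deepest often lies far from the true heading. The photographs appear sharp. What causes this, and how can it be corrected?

The likeliest cause is that lighting is dominating the comparison. Sun, cloud, shadows and automatic exposure can outweigh the landmarks even in sharp photographs. Mask the sun and anything fixed to the camera, then use local contrast normalisation or, if the skyline is distant, match binary sky and ground images. When reshooting, lock exposure and white balance.

Next, the views may be too far apart for such a cluttered scene, because nearby vegetation shifts greatly with small movements. A bright sky can make those shifting silhouettes dominate, so try setting sky pixels to zero in both images while keeping the other intensities. The benefit depends on the scene, so check that sky contrast and heading errors both fall. Sharp detail can also hurt pixel matching, so crop most of the ground, blur and downsample to about 2° to 5° per pixel (try 1° too), and use closer references. Camera tilt also spoils matches, so level any panorama with a wavy horizon. Finally, the scene may really repeat, as with tree rows, which often give dips 180° apart.

To separate these, first match an image against a shifted copy of itself, which should give zero at the known shift and checks your angle conventions. Other deep dips in that curve indicate repetition. Then compare photographs from one spot at different times to test lighting, and a quick series 0.1, 0.25, 0.5, 1 and 2 m away to test distance.

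If the ambiguity remains, average aligned curves over several consecutive positions or search within about 60° of the previous heading, and flag near ties as uncertain.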